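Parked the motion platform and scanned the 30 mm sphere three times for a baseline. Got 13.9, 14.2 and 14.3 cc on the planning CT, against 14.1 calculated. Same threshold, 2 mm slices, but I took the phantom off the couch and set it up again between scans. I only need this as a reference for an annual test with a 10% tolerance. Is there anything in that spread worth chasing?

No, there's nothing worth chasing. Your mean is 14.13 cc against a calculated 14.14 cc, and all three readings are within 2% of it, comfortably inside a 10% tolerance.

That spread is what you'd expect from setting up again with 2 mm slices. The sphere lands differently on the slice grid each time, which changes the edge voxels that pass the threshold. On a 30 mm sphere, 0.2 cc corresponds to less than 0.1 mm in radius. Repositioning was useful, too, because next year's measurement will include the same variation.

Record 14.1 cc as the baseline, with limits of 12.7 to 15.5 cc, and keep the three readings alongside it. Save the scan protocol, including kV, kernel, slice thickness and field of view, plus the HU threshold and software version, since changing those can move the volume more than repositioning does. Add a photo of the setup and a note that the platform was parked, and your baseline is done.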